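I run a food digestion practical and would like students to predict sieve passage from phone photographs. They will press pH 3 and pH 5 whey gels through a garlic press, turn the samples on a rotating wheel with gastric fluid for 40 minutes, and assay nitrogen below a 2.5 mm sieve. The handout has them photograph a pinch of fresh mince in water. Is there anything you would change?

A sieve sorts whatever arrives in one piece, including clumps. Fine pH 3 whey mince can stick together on the wheel and be retained while pH 5 mince passes, so fresh particles in water overpredict passage.

Have students first photograph a gently poured duplicate digest, with nothing added. They should tilt the dish, outline each cohesive lump without splitting it, calculate d = 2√(area/π), and report the proportion of area in lumps exceeding 2.5 mm. Dispersing comes afterwards, for comparison. The imaging is unproven, so rehearse it against the sieve yourself.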